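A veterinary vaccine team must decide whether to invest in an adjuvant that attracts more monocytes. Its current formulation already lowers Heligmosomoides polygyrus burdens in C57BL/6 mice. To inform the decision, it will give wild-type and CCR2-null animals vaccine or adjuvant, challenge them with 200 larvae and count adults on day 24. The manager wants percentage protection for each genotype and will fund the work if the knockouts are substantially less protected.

The adjuvant-only knockouts must withstand larval emergence with few recruited monocytes. Worms break from the gut wall around days 7–9, and these mice can die with intestinal haemorrhage, whereas vaccinated knockouts survive and clear the infection.

Follow that into the arithmetic. With V and C denoting mean vaccinated and control burdens, knockout protection is 1 − V(KO)/C(KO). However, C(KO) comes only from mice alive on day 24. With no survivors it is undefined, and with a few it may be biased. The interaction test inherits the same weakness.

Using the wild-type control for both genotypes gives:

P(WT) = 1 − V(WT)/C(WT)

P(KO) = 1 − V(KO)/C(WT)

Subtracting leaves [V(KO) − V(WT)]/C(WT). The decision can thus rest on the difference between vaccinated groups, which leads to these steps.

1. Pilot a few unvaccinated knockouts. Evidence for the deaths is limited, and colony, microbiota and dose may matter.
2. Fix humane endpoints in advance. Follow weight, posture, pallor and faecal blood closely over days 6–10, and examine casualties for haemorrhage.
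3. If deaths occur, sample that group and matched comparators on days 5–6 for establishment and cell recruitment. Expulsion cannot yet be measured. Pilot any reduced dose separately and apply it to all groups.
4. Estimate V(KO) − V(WT) with a confidence interval, checking that C(WT) shows a successful challenge.
5. Report protection with its denominator named and survival alongside. Never enter a missing group as zero, and test the interaction only with four largely intact groups.
6. Confirm that intestinal monocytes are reduced, and search the wall for living worms.

If both vaccinated means are near zero, clearance does not require CCR2 and the funding criterion is unmet, although other macrophages may contribute. Deaths among knockout controls indicate a separate role in surviving infection, whose mechanism remains unknown.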